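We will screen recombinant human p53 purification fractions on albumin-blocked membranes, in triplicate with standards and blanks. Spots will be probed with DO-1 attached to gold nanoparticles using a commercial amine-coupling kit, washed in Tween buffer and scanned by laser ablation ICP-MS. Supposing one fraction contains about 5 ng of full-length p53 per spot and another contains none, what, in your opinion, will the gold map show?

Let's ask what a dot blot needs from its target. It works with proteins that stay on the membrane and still display their epitope after adsorption and drying. Recombinant p53 binds blotting membranes well, and DO-1 recognises a short linear stretch, around residues 20–25, in its flexible N-terminus. We therefore don't need native folding or mammalian modifications.

Next we look at the label. Amine-coupling kits are built for ordinary purified IgG, and rely on there being many lysines away from the binding sites. Random attachment will leave some antibodies facing the gold or otherwise blocked. To erase the signal, though, it would have to disable nearly all of them, for example through an unusually reactive lysine essential for binding. DO-1 is a conventional IgG, nothing here suggests that weakness, and each particle typically carries several antibodies. We should lose some sensitivity at most, and the standards share that loss.

Do we have signal to spare? Five nanograms is roughly 0.1 pmol, or 70 billion p53 monomers. A 20 nm particle, for example, holds roughly 250,000 gold atoms, so labelling just one monomer in ten thousand deposits about half a nanogram of gold. That is readily detectable, while albumin and Tween should keep nonspecific sticking low.

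We should see a clear gold spot at each of the three positions containing p53, with summed signal near that of a 5 ng standard. The fraction without p53 should look like the blanks, with low background and perhaps occasional specks.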